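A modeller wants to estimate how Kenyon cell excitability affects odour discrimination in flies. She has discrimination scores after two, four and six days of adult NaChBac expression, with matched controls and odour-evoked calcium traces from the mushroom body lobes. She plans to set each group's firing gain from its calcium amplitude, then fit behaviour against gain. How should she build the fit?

The fit depends on gain, so begin with what generates the fluorescence. Schematically,

axonal signal ≈ a × spikes + b × slow depolarisation.

Amplitude tracks firing only if a stays constant and the second term is small. Days of NaChBac expression can undermine both assumptions: its plateaus probably admit calcium, and local compensation is thought to boost entry. Axonal and dendritic signals can therefore recover while spikes approach zero. One measurement cannot separate these terms, so measure spikes independently.

At each behavioural time point, patch about ten somata per group in vivo, including identically induced controls without NaChBac. From −60 mV, deliver one-second steps from −40 to +100 pA, 10 pA apart. Count narrow spikes, excluding plateaus longer than 100 ms. Then

f(I) = spike count / step duration,

and gain is the slope of the rising portion. Fit behaviour using these curves. Any group lying below its controls enters the model as suppressed.

Without electrodes, use unthresholded ΔF/F averaged across all somata, which indicates direction but gives no firing rate. Recheck other cell types separately, because NaChBac excites some.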